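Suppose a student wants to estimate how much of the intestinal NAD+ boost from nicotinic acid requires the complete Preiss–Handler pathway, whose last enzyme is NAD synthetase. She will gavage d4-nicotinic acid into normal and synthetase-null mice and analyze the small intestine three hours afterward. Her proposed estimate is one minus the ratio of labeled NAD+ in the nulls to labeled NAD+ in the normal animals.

**1. Why will her estimate mislead?**
It overstates the requirement. The nulls respond with a rise in unlabeled NAD+, which her ratio omits.

**2. Would finding that rise identify a bypass enzyme?**
No. Labeling helps distinguish routes, but naming an enzyme requires showing that its additional removal eliminates the rise.

**3. What should she calculate?**
She should add saline controls for both genotypes and quantify unlabeled, labeled and total NAD+ per tissue mass. Taking each Δ as dosed mean minus saline mean, she should estimate the synthetase-requiring share as 1 − Δtotal(null)/Δtotal(normal).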